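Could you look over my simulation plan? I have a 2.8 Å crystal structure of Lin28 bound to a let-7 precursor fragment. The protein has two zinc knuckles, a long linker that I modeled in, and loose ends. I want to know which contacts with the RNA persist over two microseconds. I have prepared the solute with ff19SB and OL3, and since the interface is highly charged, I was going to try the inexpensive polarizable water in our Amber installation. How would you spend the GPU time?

Use fixed-charge water, and divide the time between ff19SB/OL3 in OPC and ff14SB/OL3 in SPC/E.

Fixed charges do tend to overstabilize electrostatic contacts. However, polarizable O3P (OPC3-pol) with ff19SB/OL3 can disorganize a bound protein within hundreds of nanoseconds, starting at loops, termini and metal sites. Yours has all three. You need both setups because OPC can leave a complex intact at 500 ns yet disrupt interfaces and intricate RNA folds over microseconds.

1. List the linker and terminal residues, zinc ligands, interface contacts and any RNA tertiary contacts.
2. Bond or restrain both zincs, which can escape even in OPC.
3. Solvate with at least 10 Å padding and 0.15 M salt, using ion parameters matched to each water.
4. Minimize, then equilibrate with restraints on all solute atoms, then heavy atoms, then the backbone, then nothing.
5. Run about four 500 ns replicas per setup before extending. For OPC, NPT at 310 K with hydrogen mass repartitioning and 4 fs steps works.
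6. Follow your listed contacts through the full two microseconds. Distrust losses confined to OPC, bearing in mind that the SPC/E setup gives tighter interfaces.
7. Calculate protein and RNA RMSD separately, since normal RNA can hide a failing protein. A high, broad protein distribution, around 7 ± 2.5 Å, is a warning.
8. Inspect residue fluctuations, zinc distances and principal component loadings, and view whatever moves before calling it better sampling.
9. Count interface hydrogen bonds under strict (below 3.0 Å, above 135°) and loose (below 3.5 Å, above 120°) criteria. Compare like with like, since the definition alone can double your crystal's count.

The evidence against both waters is limited, and stability does not prove accuracy, so put most trust in contacts on which your two setups agree.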